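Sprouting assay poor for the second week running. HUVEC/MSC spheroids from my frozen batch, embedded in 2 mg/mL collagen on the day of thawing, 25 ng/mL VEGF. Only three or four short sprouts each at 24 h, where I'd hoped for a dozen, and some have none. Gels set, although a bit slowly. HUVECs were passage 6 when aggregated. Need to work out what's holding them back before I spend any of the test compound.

I'd first suspect embedding on the day of thawing. Sprouts come from the surface cells, which take the brunt of freezing and DMSO removal. In order of likelihood, I'd address these:

1. The spheroids haven't recovered. Dilute the DMSO stepwise in serum-containing medium, then rest them for 24 hours in non-adherent wells with endothelial growth medium. Live/dead staining of intact spheroids will reveal a dead rim.
2. The collagen is off. Slow setting suggests incomplete neutralisation or ageing stock. Mix on ice, confirm pH 7.2 to 7.4, and set for 30 minutes at 37°C in a prewarmed plate. Check that spheroids haven't sunk onto the plastic.
3. The HUVECs are tiring. Passage 6 is borderline, so use passage 2 to 4 if possible.
4. The VEGF has faded. Your dose is standard, but use a new aliquot and allow for the gel volume when dosing the overlay.

Run one plate with just-thawed, rested and freshly made spheroids, each with no growth factor, VEGF, or 25 ng/mL FGF-2. Score ten per condition at 24 and 48 hours. If fresh or rested ones sprout, the problem is freezing or recovery. A response to FGF-2 alone implicates the VEGF, and failure throughout points to collagen or cells.

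If resting doesn't help, make spheroids overnight for each assay. Hold the compound until VEGF reproducibly gives at least twice the baseline sprouting.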